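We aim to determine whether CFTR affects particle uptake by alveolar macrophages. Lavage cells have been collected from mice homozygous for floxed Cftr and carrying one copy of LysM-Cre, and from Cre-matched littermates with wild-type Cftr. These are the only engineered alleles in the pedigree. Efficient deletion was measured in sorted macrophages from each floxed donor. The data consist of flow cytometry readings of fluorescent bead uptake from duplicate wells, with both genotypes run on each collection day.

The analysis will be a standard comparison between genotypes. A Cftr knockout can be misleading when it also carries the FABP-hCFTR gut rescue transgene, because its macrophages then express human CFTR that mouse-specific tests miss. This pedigree contains no human transgene, and deletion has been confirmed in the cells under study. No change of donors or additional human CFTR assay is needed.

The primary outcome will be the percentage of live, single macrophages that are bead-positive, using gates set without knowledge of genotype. Duplicate wells will be averaged to give one value per mouse. We will fit a linear model with genotype and collection day as terms, inspect the residuals, and report the genotype difference with its 95% confidence interval. Deletion efficiency will be reported alongside it.

A clear difference will be attributed to myeloid Cftr deletion, since both groups carry Cre. A narrow interval around zero will count as evidence that the deletion has little effect on bead uptake under these conditions. A wide interval will be reported as inconclusive.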